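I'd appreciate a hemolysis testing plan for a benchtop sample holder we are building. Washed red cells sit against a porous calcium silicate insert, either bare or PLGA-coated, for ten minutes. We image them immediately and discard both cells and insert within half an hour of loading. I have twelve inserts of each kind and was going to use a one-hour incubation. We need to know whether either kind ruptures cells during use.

Your cells are discarded within half an hour, so a one-hour test already covers their entire exposure. Calcium silicate is reactive, and in an implanted scaffold its continuing effect on the surrounding fluid would justify an additional 24-hour measurement. Damage that takes that long to develop cannot affect your images. Keep the assay you proposed.

Use triplicates of each insert, with the same buffer, cell concentration and ratio of ceramic to liquid as in the holder. Alongside them, run cells in saline, cells lysed in water, and inserts without cells as blanks. After one hour at 37 °C, spin down the cells and clear the supernatant with a second spin. Record the difference between the 541 and 700 nm absorbances and remove the blank contribution. Divide the sample's excess over saline by the water control's excess over saline, then multiply by 100.

If both kinds come in below 2%, either is acceptable on hemolysis grounds for this holder. State the tested contact time in your report.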